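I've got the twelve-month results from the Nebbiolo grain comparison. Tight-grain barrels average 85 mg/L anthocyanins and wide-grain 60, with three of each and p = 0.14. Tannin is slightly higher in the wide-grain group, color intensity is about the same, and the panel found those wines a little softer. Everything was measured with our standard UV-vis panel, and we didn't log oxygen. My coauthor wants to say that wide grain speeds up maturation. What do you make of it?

I wouldn't claim that yet. The anthocyanin gap and softer taste fit faster maturation, but three barrels each and p = 0.14 leave it unresolved. If your panel uses sulfite bleaching, that gap could be ordinary barrel variation. Once much of the pigment is polymerized, the subtraction leaves a small remainder that can vary by 30% or more between similarly colored barrels. Anthocyanins also disappear through oxidation or adsorption, and wide grain doesn't necessarily admit more oxygen.

1. Measure bisulfite-resistant pigment at 520 nm in all six wines. More in wide grain, both absolutely and as a share of color, would support your coauthor.
2. Recheck anthocyanins by HPLC or pH differential, which may scatter less.
3. Compare hue (A420/A520), free SO2 and topping records, since browning without extra stable pigment suggests simple oxidation.
4. Repeat at eighteen months if possible, with blind tasting, to compare rates.

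For now, I'd write, "Anthocyanins averaged 25 mg/L lower in wide-grain barrels (p = 0.14); whether this reflects faster maturation remains to be tested," and add the confidence interval.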